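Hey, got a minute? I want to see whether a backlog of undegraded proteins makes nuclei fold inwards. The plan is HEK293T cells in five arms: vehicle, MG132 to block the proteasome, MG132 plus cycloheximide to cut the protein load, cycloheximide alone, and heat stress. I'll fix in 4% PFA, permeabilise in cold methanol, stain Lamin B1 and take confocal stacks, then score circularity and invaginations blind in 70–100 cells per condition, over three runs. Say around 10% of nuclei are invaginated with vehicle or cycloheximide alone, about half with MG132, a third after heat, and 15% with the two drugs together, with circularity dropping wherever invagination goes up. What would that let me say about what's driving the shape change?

Let's imagine we blamed protein backlog and turned out to be wrong. Where could that have happened? One candidate is MG132 itself, which also inhibits calpains and some cathepsins. But an off-target effect would have to explain a rise from 10% to 50%, and also why stopping translation removes about 35 of those 40 points. We'd then need a separate explanation for heat, which generates misfolded proteins and changes shape the same way without any drug. Protein load explains all of this more simply, so a quirk of MG132 is unlikely. Bortezomib or epoxomicin would be an easy confirmation.

Could we have wrinkled the nuclei during staining? Methanol can shrink cells, but we've crosslinked first and processed every arm alike. Vehicle and cycloheximide alone both sit at 10%, so processing would have to selectively crumple the stressed nuclei in large numbers. That is a stretch, and the stacks let us distinguish real inward folds from an awkward optical section.

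What our controls see least well is which part of the backlog matters. Cycloheximide reduces bulk load, but also spares free ubiquitin and prevents particular short-lived or stress-induced proteins from building up. Any of these could carry much of the effect. They are mostly routes by which overloaded degradation could act, so they limit how detailed our claim can be without overturning it.

So we could say that proteotoxic stress promotes nuclear invagination, and that the MG132 effect depends largely on continuing protein synthesis, supporting a backlog of undegraded proteins as the driver. The circularity drop agrees, although it is largely another measure of the same folds. A blot for polyubiquitinated proteins would confirm that the backlog rises and falls as we assume. We couldn't yet say that aggregates physically push the envelope inwards, or which proteins are responsible.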